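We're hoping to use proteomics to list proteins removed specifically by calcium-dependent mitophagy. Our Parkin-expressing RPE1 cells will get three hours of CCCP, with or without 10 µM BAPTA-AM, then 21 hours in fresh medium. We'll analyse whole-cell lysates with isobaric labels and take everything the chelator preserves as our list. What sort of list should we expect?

You're assigning everything one compound changes to one pathway. If it also stops a connected pathway, that pathway's effects arrive under the same heading. People counting autophagy spots in amoebae meet this when long inhibitor exposures shift the counts even in mutants incapable of autophagy, possibly through side effects.

For you, the connected pathway is general autophagy. Expect plenty of mitochondrial proteins, perhaps with unrelated autophagy cargo mixed in. Filtering for mitochondrial annotations won't rescue the list, because a general stoppage preserves those proteins too.

At 10 µM, BAPTA-AM can suppress autophagic flux in your cells, so preservation doesn't demonstrate a mitophagy-specific need for calcium. Before booking the spectrometer, blot LC3-II after vehicle or 2.5, 5 or 10 µM, with and without CCCP. Subtract each signal from that of a partner well given 200 nM bafilomycin A1 for two hours. Sparse evidence suggests that 5 µM keeps this difference near vehicle while still slowing clearance. Confirm both, and prepare your lysates at the dose that passes.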